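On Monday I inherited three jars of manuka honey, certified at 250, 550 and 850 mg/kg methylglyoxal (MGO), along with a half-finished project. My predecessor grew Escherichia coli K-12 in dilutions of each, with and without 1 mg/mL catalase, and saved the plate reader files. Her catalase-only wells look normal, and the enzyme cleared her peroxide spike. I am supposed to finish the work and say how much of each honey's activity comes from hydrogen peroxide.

My first impulse is to call whatever catalase removes peroxide. But catalase can also weaken inhibition by MGO alone, so that could inflate the peroxide share. Neither of her controls would reveal this. The mechanism is unproven and there is no established correction factor, so I need to measure the effect myself.

The essential addition is artificial honey containing 250, 550 or 850 mg/kg MGO, with and without catalase. I will dilute these and the real honeys identically over 1–32% w/v, inoculate at about 1,000 cells/mL, and include untreated, catalase-only and sugar-only wells. I will use the least catalase that clears a peroxide spike in honey. An equal mass of albumin goes in parallel wells, since rescue there would suggest protein binding.

Sub-inhibitory manuka mainly lengthens lag, and delayed cultures usually catch up, so final OD would mislead me. I will record for 24 hours, adding intermediate doses where delays appear, and interpolate when each well reaches 10% of the untreated maximum blank-corrected OD. Wells that never cross get reported as over 24 hours and stay out of the subtraction.

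Each delay, D, is the crossing time minus that of broth with the same catalase treatment. At each concentration I need two differences:

P = D(honey) − D(honey + catalase)

R = D(MGO) − D(MGO + catalase)

The peroxide share lies roughly between (P − R)/D(honey) and P/D(honey). Unless P exceeds R beyond replicate error, I have not shown a peroxide contribution. If R is negligible, plain subtraction stands.

This adjustment is unvalidated. It assumes that delays add and that MGO acts similarly in real and artificial honey, so I will also measure peroxide production in the diluted honeys directly. I will label the remainder non-peroxide, because it need not all be MGO. If growth proves all-or-nothing, I will compare minimum inhibitory concentrations instead.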